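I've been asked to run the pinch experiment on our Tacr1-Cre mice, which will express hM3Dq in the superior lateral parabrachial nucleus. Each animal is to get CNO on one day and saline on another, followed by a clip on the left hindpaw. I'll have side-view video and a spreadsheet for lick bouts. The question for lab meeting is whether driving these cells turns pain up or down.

That spreadsheet needs more columns. Driving these cells lowers lick bouts during a pinch, and so does silencing them, so bouts can't give me the direction. Shaking can: it roughly doubles with activation and all but vanishes with silencing. Activated mice also go on licking for minutes once released.

I'll film a post-injection baseline, 60 seconds of pinch (70 at the very most), and five minutes afterward, longer if saline sessions haven't settled. From coded files I'll take shaking seconds, licking seconds, bouts, escapes and freezing for each period.

Why would licking drop? Perhaps stronger pain brings on shaking that crowds it out. But activation also makes mice hypervigilant and quick to flee, so they might be flinging off the clip without hurting more. Having met the clip before could matter too, so half will get CNO first. None of these explanations is established, and my videos won't choose among them.

The scoring is the same whichever holds. If bouts fall while shaking or later licking climbs, I'll present a heightened response and make no claim of analgesia.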